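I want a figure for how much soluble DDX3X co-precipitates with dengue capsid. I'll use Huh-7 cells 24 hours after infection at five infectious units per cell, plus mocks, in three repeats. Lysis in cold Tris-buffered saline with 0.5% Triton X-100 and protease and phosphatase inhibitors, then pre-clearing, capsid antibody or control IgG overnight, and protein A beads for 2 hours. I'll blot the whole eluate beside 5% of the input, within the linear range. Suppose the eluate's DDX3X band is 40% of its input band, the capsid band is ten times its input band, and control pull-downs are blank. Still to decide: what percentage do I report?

Percent-of-input arithmetic suits soluble proteins whose complexes survive handling, so it is worth asking whether capsid fits. It is very basic and associates with membranes, lipid droplets and nucleoli, and some will probably pellet after 0.5% Triton. That would matter for a claim about the whole cell. Your denominator, however, is soluble DDX3X, so provided the input comes from the same cleared lysate as the pull-down, pelleted material is excluded from both sides.

The method is also often read as showing protein-to-protein contact, whereas both of these proteins bind RNA. They could be bridged by it, and complexes could form or dissociate overnight. RNA might account for much of the signal, and blank controls would not reveal that. An RNase-treated aliquot would help if you later want to argue for direct binding, but bridged DDX3X still co-precipitates, so your quantity is unchanged.

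Finally, the antibody doesn't recover all the capsid. Ten times a 5% input is 50% recovery, and it is tempting to double the DDX3X figure to compensate. That assumes the uncaptured capsid carries as much DDX3X as the captured half, which may not hold if a partner masks the epitope. The corrected value is therefore an extrapolation from what you measured.

Report that about 2% of soluble DDX3X co-precipitated with capsid under these conditions, since 0.40 × 5% = 2%. You loaded the whole eluate and the controls are blank, so no further scaling or subtraction is needed. Calculate it for each repeat against its own infected input, and state alongside it that about 50% of soluble capsid was recovered. If you mention 4%, label it as an estimate for complete capsid capture.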